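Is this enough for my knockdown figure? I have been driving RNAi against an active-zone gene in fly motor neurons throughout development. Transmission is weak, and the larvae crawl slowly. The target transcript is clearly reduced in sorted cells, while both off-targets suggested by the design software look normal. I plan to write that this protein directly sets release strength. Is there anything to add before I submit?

That sentence could credit one protein with the work of several. Chronic knockdown can lower functional partners almost as much as targeting them directly. With Rbp RNAi, for example, expect to lose about half the unc-13 mRNA, plus some cac and Rim. Your software searches for sequence matches, so it cannot anticipate this.

1. Above all, measure every close partner whose loss could mimic your phenotype, alongside the target. For Rbp, start with unc-13, then cac and Rim, and stj if there is room.

2. Since you study crawling, add Shaker, Shab, Hk, qvr and SKIP, which can also drop and alter excitability. Include eag or para to reveal a general decline.

3. Check both reporter and Dicer-2 transcripts, because equal reporter levels do not guarantee equal Dicer-2.

4. Sort control neurons matched for driver, transgenes and insertion site, ideally with a non-targeting hairpin. If possible, run the panel on a direct knockdown of the main partner to benchmark its loss and test reciprocity.

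5. Compute E^(control Ct − knockdown Ct) per gene, where E is the amplification factor per cycle. Divide by the geometric mean of that quantity for stable references, such as αTub84B and EF1α. Use your biological variation to plan enough replicates to resolve a 30–50% decrease. Skip rigid knockdown cutoffs, as a halved transcript can accompany loss of most release.

6. Describe a partner as preserved only when its confidence interval rules out a meaningful drop. Confirm drops by staining, summing partner intensity within each Brp-marked active zone.

7. If a partner is down, write "combined perturbation." A non-overlapping hairpin or mutant helps separate biological coupling from off-target silencing. Restoring the partner, or using a perturbation that spares it, tests its contribution.

The evidence is limited to one neuron class and the mechanism is unknown, so let your own panel decide.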